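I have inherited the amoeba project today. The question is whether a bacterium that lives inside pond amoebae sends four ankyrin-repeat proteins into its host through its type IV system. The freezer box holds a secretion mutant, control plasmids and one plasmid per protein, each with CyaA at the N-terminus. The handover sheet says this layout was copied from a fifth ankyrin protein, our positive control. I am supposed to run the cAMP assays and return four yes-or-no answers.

Could I defend a "no" with these plasmids? I could not, because some substrates are delivered well only with CyaA on the C-terminus, despite the usual signal being there. The fifth protein is no guarantee, since relatives can prefer opposite ends. Nor would a strong blot help, as the reporter could obstruct delivery without lowering expression. So I will clone the four reverse fusions and assay all eight in wild type and mutant. A repeatable, secretion-dependent rise above background from either version earns a "yes". Any negative stays inconclusive until its partner is tested.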